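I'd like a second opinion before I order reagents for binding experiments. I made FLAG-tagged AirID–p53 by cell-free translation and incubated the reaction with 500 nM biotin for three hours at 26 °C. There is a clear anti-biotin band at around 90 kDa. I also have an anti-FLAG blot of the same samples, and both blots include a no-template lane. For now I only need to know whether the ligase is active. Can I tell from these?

Align the two blots and check that the biotin band coincides with the full-length FLAG band and is missing from the no-template lane. If so, accept it as evidence that your ligase is active. The comparison matters because extracts contain biotinylated proteins of their own.

Looking at the enzyme's own position misleads when AirID is unfused, since that form shows no detectable labelling even when active and has to be assayed on another protein. Your construct carries p53, and this fusion does become biotinylated, plausibly on p53 itself or on neighbouring subunits of its oligomer. You can read the band in the usual way, without a separate acceptor peptide assay.

Once the bands match, order your reagents. Partner labelling is the next question, and MDM2 is a suitable positive control. Allow an hour for binding at 26 °C, then label for three hours with 500 nM biotin and examine MDM2's position. Run free AirID and a non-binding protein in parallel, and adjust the time so that those controls stay close to background.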